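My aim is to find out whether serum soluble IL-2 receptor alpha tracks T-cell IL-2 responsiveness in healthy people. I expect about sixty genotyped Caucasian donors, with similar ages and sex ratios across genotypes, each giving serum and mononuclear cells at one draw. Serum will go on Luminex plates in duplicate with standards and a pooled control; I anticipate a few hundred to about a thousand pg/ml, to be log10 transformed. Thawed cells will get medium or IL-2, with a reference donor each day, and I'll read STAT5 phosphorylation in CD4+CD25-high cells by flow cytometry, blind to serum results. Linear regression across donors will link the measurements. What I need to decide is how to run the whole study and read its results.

Let's first ask whether a few extreme donors could create our slope. A few hundred to a thousand pg/ml spans only about half a log unit, and the responding percentage is bounded. Among sixty people, one or two would have to lie far outside that range to manufacture a convincing relationship. That is unlikely, and a scatterplot with leave-one-out fits would expose it.

We should also consider IL2RA genotype, which could influence both shedding and signalling. That would still mean serum levels track responsiveness, so it affects our explanation without invalidating the association.

We can therefore run the study as planned. We'll fix the post-thaw rest, gating and stimulation time, using roughly 15 to 20 minutes at a submaximal IL-2 dose chosen in a pilot, and spread genotypes across days and plates. We'll regress the percentage of pSTAT5-positive cells, minus the medium control, on log10 serum concentration with a term for assay day, then add genotype in a second model. A negative slope means higher soluble receptor accompanies weaker responses, and a positive slope means the reverse, with neither proving causation. Sixty donors give roughly 80% power for a correlation of 0.35, so a null result would leave weaker relationships open.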